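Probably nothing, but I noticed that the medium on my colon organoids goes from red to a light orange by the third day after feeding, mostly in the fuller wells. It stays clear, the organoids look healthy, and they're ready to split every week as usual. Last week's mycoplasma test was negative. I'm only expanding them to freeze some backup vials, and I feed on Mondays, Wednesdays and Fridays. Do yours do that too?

Yes, that's normal for colon organoids. Phenol red turns orange as the cells release lactate and the medium becomes slightly more acidic, so fuller wells change first, especially over your Friday to Monday gap. With clear medium, healthy organoids and steady growth, there's nothing to fix.

Carry on with your current schedule. If a well looks particularly full on a Friday, you can give it a little extra, say 650 to 750 µl instead of 500 µl in a 24-well plate. If one starts going properly yellow within a day of feeding, check that it's still clear and split it a bit sooner.

For your backups, freeze them while they're still small and actively growing, about three or four days after splitting, as they recover better than large, dense ones. One or two good wells per vial, broken into fragments, is usually plenty. Use your usual freezing medium or one with 10% DMSO, cool them overnight in a freezing container at minus 80, and move them to liquid nitrogen within a few days. Thaw one test vial with 10 µM Y-27632 before you stop the culture, so you know the batch recovers.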